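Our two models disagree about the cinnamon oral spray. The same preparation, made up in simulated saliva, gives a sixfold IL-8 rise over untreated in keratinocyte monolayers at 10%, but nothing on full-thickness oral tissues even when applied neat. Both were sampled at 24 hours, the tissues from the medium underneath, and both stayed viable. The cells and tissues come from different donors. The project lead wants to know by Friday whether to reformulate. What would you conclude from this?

I wouldn't reformulate on this evidence alone, but I wouldn't clear the spray yet either. The monolayer rise may come from the saliva, while the tissues, which better represent an intact mouth, appear to tolerate the spray. That negative only counts if they can be shown to produce an IL-8 response.

There are three explanations worth considering, in the order I'd check them:

- The saliva caused the monolayer rise. Even a salt-only recipe at 10% can raise IL-8 severalfold in viable oral keratinocyte monolayers, while tissues may show no rise with it neat. This varies with recipe and cells, so test 10% saliva alone.
- The tissue barrier lowers the dose. Monolayers are bathed in spray, whereas upper tissue layers restrict entry and can bind cinnamaldehyde. A 5 to 15 minute monolayer exposure, followed by washing and sampling at 24 hours, would show whether realistic contact matters.
- The tissue response was missed. IL-8 can be retained in the matrix, diluted underneath or masked by high fibroblast background. Check absolute concentrations and the positive control, and assay tissue lysate if you have any.

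Donor differences could contribute, but I'd pursue them last.

Before Friday, run one monolayer plate with untreated wells plus saliva alone, cinnamon-free base and the full spray at 1, 3 and 10%, using both brief and continuous exposure. Judge the spray against its matching saliva blank. If saliva alone raises IL-8, it could also mask a spray effect, so include spray made up directly in medium. Also measure IL-1α in the saved tissue medium. If the tissues had no positive control, challenge spares with about 10 ng/mL TNF-α or IL-1β underneath.

I'd tell the lead: "Keep the formulation for now. The monolayer signal may come from the simulated saliva, which we're checking. We saw no evidence of irritation in tissue, and should confirm that with repeated dosing on a second batch." If that shows inflammation or damage, reduce whichever ingredient the controls implicate.

Have the cinnamaldehyde level reviewed separately, because it is a known cause of oral contact allergy, which neither assay assesses.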